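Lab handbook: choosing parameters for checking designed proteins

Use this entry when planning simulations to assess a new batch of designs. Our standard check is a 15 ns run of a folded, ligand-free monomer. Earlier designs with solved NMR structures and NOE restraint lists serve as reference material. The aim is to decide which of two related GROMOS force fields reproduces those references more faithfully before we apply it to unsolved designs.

Structural metrics from short GROMOS runs vary more from protein to protein, and even from replicate to replicate, than from one related force field to another. Success on a favourite design is therefore a poor guide to the next batch.

1. Select about five reference designs with different folds. Run each three times per force field with the same settings. Repeating only one design leaves the spread among designs unmeasured.

2. Within each design, take force-field differences in size-normalized RMSD, hydrogen bonds, surface area, secondary structure and NOE violations. Use them all, since a gain in one often accompanies a loss in another. Expect average RMSD gaps of a few tenths of an ångström, and NOE gaps of a few hundredths, the latter lost in noise.

3. Score NOEs for each run and for all analyzed frames of the three runs together. Convert each proton–proton distance r to R = ⟨r^−3⟩^(−1/3), total max(0, R − upper bound), and divide by the full count of reported NOEs. Short distances dominate the signal, so separate scores exaggerate violations when runs explore different conformations.

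4. View the worst violations on the structure, as one residue can account for them. A pattern matching interchanged ring hydrogens probably comes from misassignment.

5. Rescore suspect assignments as ambiguous, using pseudoatom corrections under both force fields, and report both versions. Wider bounds can also conceal a misoriented ring or missing flips, so verify any assignment that decides the choice.

6. If designs favour different force fields, try a larger reference set. A mixed-effects model may clarify the comparison. Make force field fixed, and design and nested replicate random. Control false discoveries in pairwise tests, and omit each design in turn to expose any that drives the result.

7. Adopt a force field provisionally when it leads across designs and metrics. Otherwise, record the trade-offs with effect sizes and name no winner.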